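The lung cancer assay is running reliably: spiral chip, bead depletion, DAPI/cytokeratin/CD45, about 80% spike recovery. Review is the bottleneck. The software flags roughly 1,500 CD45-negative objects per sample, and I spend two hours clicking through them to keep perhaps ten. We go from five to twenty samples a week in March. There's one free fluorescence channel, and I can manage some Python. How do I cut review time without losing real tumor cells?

I'd use Python to rank the flags and try concanavalin A in the free channel. After size sorting and bead depletion, many CD45-negative objects are probably bare nuclei, which sort with cells but lack the surface antigens the beads need. Concanavalin A binds their envelope. Others may be erythroblasts, or neutrophils, which stain weakly for CD45 and can pick up cytokeratin antibody.

1. Classify 200 rejected objects from existing images first, since your chip's mix may differ. DNA without cytoplasm in brightfield suggests bare nuclei. Lobed nuclei suggest granulocytes, so use a bright CD66b conjugate instead if those dominate.

2. Titrate on processed healthy blood, tumor cells and isolated nuclei. Concanavalin A also binds cell surfaces and internal membranes, so stain before fixation and confirm the separation survives. Check that cytokeratin doesn't bleed into that channel, or your brightest tumor cells could be penalized.

3. Export the image crops and use scikit-image to measure background-corrected intensities, nuclear size and shape, focus, and how well cytokeratin surrounds the nucleus. Simply requiring a nucleus and sorting by cytokeratin may do most of the job. Rank lectin-positive, cytokeratin-negative objects last.

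4. If that isn't enough, train a class-weighted random forest on your past decisions, applying the new stain separately until you have enough new images. Split training and test sets by patient, and rely on patient cells, since cell lines are usually larger and brighter.

5. Review ranked galleries of about 50 thumbnails, clicking only the keepers. Always include clusters and strongly cytokeratin-positive objects, because lectin binding or an attached neutrophil can make a real tumor cell look like background.

6. Set a generous cutoff, lock it, and test it on 10 to 15 fully reviewed samples that you haven't used for tuning. Aim to retain at least 95% of accepted cells, and confirm that spike recovery stays near 80%.

Getting down to 150 objects would mean about 12 minutes per sample at your current pace, or four hours a week in March. Keep fully reviewing one sample in twenty to catch drift.

If granulocytes swamp the list, add CD66b beads to the depletion and recheck recovery. Start saving every rejection with its coordinates now, since those clicks are your training set.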